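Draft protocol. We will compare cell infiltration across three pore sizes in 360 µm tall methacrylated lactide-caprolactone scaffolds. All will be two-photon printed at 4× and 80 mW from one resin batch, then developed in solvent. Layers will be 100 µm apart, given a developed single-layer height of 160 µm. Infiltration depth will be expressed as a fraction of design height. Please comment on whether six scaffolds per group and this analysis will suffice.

Comments. Variation between resin lots cannot confound the groups, as you are using only one.

The analysis, however, divides by a dimension extrapolated from one layer to several. Such extrapolation overlooks the interfaces, and if these form in incompletely hardened material, processing can shrink or split every specimen. Replication does not remove that bias.

Your interfaces probably lie in the weak margins of the voxels. Expect scaffolds below 360 µm, some distorted or lost. Cells that cross an entire shortened scaffold would be scored as stopping partway. In this system a single layer overpredicts workable spacing by about five times, and neither extra power nor slower scanning compensates. Before fixing the replicate number, do the following.

1. Print 100 × 100 × 360 µm blocks at spacings of 10–100 µm in 10 µm steps, with production hatching and substrate.
2. Develop them as you will the scaffolds, and record survival and side-view height.
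3. Select the widest spacing that reliably gives intact blocks near 360 µm, expecting about 30 µm.
4. Raise the scan speed, trying 150 mm/s, to make time for your replicates.
5. Image each scaffold design before and after development to confirm the height used in the analysis.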